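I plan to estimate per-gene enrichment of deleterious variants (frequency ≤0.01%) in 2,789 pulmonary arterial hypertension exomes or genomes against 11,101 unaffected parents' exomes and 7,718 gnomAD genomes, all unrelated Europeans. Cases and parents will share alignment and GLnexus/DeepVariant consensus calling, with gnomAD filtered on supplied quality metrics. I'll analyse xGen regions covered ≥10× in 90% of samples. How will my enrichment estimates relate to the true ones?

The readout is the rate of called qualifying variants in cases divided by that in controls. It responds to true carrier frequency, but also to each group's detection sensitivity and false calls. If a gene had no association, its expected ratio would reflect only those technical differences and any residual ancestry mismatch.

The obvious concern is mixing exomes, genomes and two filtering pipelines. However, restriction to commonly well-covered xGen regions removes most capture differences, and shared calling aligns cases with 59% of the controls. Remaining sensitivity differences are plausibly a few percent for single-nucleotide variants and somewhat larger for indels. Even if gnomAD missed 10% of variants found by the other pipeline, its 41% share would inflate enrichment only about 1.04-fold. A spurious twofold enrichment would require losing half of all control variants, or a concentration of false calls in cases. That is credible at an occasional repetitive or paralogous locus, but unlikely generally.

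The frequency filter could also introduce asymmetry if defined solely from the gnomAD controls, because two alleles among 7,718 people already exceed 0.01%. Applying a much larger reference uniformly keeps this effect small, particularly as deleterious variants are mostly far rarer than the cutoff.

Rare synonymous variants show what the absence of association looks like. Their case-to-control ratio should be near one, as should the comparison between parents and gnomAD.

The estimates should therefore track the true enrichments closely, with systematic error of roughly a few percent for most genes. Null genes should scatter around one, while strong risk genes such as BMPR2 should stand far above it. Small carrier counts will dominate the uncertainty, and newly discovered genes that barely reach significance will tend to be overestimated. Synonymous calibration and read inspection at leading hits are sufficient confirmation of the design.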